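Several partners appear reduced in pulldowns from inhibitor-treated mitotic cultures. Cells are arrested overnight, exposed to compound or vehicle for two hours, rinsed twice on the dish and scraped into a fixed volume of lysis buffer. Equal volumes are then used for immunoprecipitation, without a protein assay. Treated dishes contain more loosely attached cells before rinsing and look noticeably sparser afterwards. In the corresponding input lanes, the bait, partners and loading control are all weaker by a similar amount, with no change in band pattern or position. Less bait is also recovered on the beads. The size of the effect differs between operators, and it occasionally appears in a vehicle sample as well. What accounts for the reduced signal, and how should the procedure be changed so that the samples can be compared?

You are almost certainly rinsing away mitotic cells. They are rounded and barely attached, the compound loosens them further, and equal lysate volumes then carry less protein into the IP. That explains why the loading control falls along with everything else, and differences in rinsing force explain the operator effect and the occasional vehicle result.

Collect the medium first, scrape the remaining cells into cold PBS and pool the two. Spin at 300 g for five minutes, wash the pellet once in the tube, and lyse with protease and phosphatase inhibitors. For a purer mitotic population, shake off the arrested cells before treatment, count them and divide them equally between compound and vehicle, keeping the arresting drug present throughout.

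Either way, run a BCA assay and use the same protein amount and volume for every IP, typically 0.5 to 1 mg at 1 to 2 mg/ml. To confirm the cause, spin down the medium and rinses from one dish per condition handled the old way and count the cells you were discarding.

Once inputs match, divide each partner signal by the bait recovered in that lane and compare with vehicle across three experiments. Check cyclin B1 or phospho-histone H3 to confirm equal arrest. Existing unsaturated blots can be reanalysed provisionally this way, but only a fall in partner per bait supports disruption.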